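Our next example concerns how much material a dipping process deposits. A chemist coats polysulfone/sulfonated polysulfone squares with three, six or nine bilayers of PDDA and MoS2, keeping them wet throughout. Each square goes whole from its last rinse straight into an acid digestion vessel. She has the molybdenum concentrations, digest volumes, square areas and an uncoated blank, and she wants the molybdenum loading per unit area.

You may remember that never-dried coatings like these can peel while sitting in water, which is why we give them 10 minutes at 60 °C before storage. But look at where her squares went. They were digested immediately, so there was no storage bath in which to lose film, and anything that came loose in the vessel was still counted. She needs no drying step. Subtract the blank concentration, multiply by the digest volume and divide by the area. Then plot that loading against bilayer number, just as you normally would.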